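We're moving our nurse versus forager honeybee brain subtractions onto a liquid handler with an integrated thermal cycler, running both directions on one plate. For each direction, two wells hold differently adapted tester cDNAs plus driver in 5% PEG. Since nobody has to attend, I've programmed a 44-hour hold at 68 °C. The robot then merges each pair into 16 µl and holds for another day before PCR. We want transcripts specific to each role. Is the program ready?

Add one dispense first. At merging, have the robot mix 4 µl of warm 55% PEG into each 16 µl pool, giving 15%. Pipette slowly, because the stock is viscous, and stay at 68 °C with no melting step.

Your 44-hour hold improves subtraction but leaves very few single strands, and these must still pair across the two pools to become amplifiable. Merging alone won't revive that reaction, so both directions could come up blank. More PEG concentrates the strands effectively enough to restart it. If the robot can't dispense the stock, program about 8 hours instead.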